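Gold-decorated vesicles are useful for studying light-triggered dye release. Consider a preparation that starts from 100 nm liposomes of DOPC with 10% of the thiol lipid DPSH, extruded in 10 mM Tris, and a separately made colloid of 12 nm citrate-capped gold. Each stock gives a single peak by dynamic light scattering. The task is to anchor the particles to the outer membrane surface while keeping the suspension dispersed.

Simply combining these stocks leaves most gold free. The phosphate of DPSH makes the membrane negative, so in low salt it repels citrate gold before Au–S bonds can form. Make the vesicles positive first. Prepare them from DOPC, cationic DOTAP and DPSH at about 65:25:10 by mass, confirm a positive zeta potential, and stir them into the colloid for two hours. If the composition cannot change, titrate the liposomes with HCl until positive, stir them with gold, and dialyze away the acid. Never acidify the gold alone, because it aggregates.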